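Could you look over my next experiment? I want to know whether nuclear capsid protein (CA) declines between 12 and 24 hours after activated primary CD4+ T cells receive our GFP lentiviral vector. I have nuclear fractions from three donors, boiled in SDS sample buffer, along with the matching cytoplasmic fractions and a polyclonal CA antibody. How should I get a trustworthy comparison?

Establish the purity of your nuclear fractions first, because a little carryover of cytoplasmic or surface-bound vector could swamp the nuclear CA. Blot both fractions for lamin B1, GAPDH and an endosomal marker.

Antibodies do miss nuclear CA when these cells are fixed for microscopy, since CPSF6 covers the assembled capsid. That situation calls for PF74 plus methanol. Boiling in SDS has already pulled your complexes apart, so an ordinary immunoblot needs neither.

Load equal nuclear equivalents, keeping each donor's time points on one gel. Include untransduced cells and a dilution series of vector to confirm specificity and the linear range. Probe for CA, subtract background and divide by the lamin signal. Then calculate the ratio of 24 hours to 12 hours within each donor, and report all three ratios.

You can read a reproducible decrease as less CA in the fraction. Describe it as nucleus-associated CA, since capsids docked on the envelope also purify with nuclei. The blot will not tell you whether that protein was in intact capsids.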